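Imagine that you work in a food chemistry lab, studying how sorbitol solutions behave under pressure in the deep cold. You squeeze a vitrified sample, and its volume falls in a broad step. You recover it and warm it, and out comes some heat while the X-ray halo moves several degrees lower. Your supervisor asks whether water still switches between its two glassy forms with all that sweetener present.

Most of us would lay these results beside pure water's and declare a match. But a compressed, solute-rich glass can give the same signals just by loosening once its molecules can move.

So count glass transitions. Make a series from water to concentrated sorbitol, and pressure-anneal it to make the dense state's transition visible. A starting recipe is 175 K at 1.9 GPa, down to 0.15 GPa at 140 K, then a quench. Scan through the first exotherm, stopping short of crystallization. Wait half an hour near 128 K, cool, and repeat.

Two distinct transitions, with the dense state's lower, argue for two forms. The same big transition twice, resembling your concentrated sample's, argues for relaxation. What if you have only a big step in the second scan? Then you cannot tell, because either process can leave one. Look at the first scan.

Then take diffraction patterns every 2 K and see whether they agree, with coexisting halos for switching or steady drift for relaxation. Labs have had mixed results, so test this across your sorbitol series before trusting it.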